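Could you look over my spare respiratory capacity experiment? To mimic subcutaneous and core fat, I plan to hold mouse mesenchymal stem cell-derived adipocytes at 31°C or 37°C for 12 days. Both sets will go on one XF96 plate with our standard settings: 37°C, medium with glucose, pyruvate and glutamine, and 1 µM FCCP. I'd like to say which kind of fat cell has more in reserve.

Add a matching plate assayed at 31°C, again carrying both sets. Spare capacity is maximal minus basal respiration, and your settings conceal a difference in the first term. At 37°C the two sets reach similar maxima, while the cool-grown cells have roughly 2.5-fold higher basal respiration. The subtraction will therefore suggest that adaptation costs them reserve. Yet at 31°C, where their basal lead persists, they also reach a higher maximum than the controls.

Find the best FCCP dose for each set at each temperature, because one dose could limit the response. Finish with rotenone and antimycin and subtract that residual from the basal and maximal rates, as it is larger in adapted cells at 31°C. Then calculate reserve and compare the sets within each plate. A basal-to-maximal ratio approaching one should make you look for a hidden maximum. Bear in mind that the cool plate acutely slows your controls and may stretch the gap.

Report basal, maximum and reserve for each assay temperature, and don't claim an adaptive loss of reserve from the 37°C plate alone.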